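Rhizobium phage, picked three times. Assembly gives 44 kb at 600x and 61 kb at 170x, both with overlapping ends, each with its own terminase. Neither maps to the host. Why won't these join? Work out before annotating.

They most likely won't join because I have two different phages, which three picks don't rule out. Each contig has its own terminase and overlapping ends, as expected for a complete genome, and the depths differ about 3.5-fold. I shouldn't force a merge.

What remains is why both survived three picks. My first bet is carryover through touching plaques or virions sticking together. Next is a prophage released by the plating strain, which remains possible if I mapped against a reference or incomplete assembly instead of my own culture. Contamination during amplification or library preparation comes third. Dependence of one phage on the other is a last resort.

In order, I'll do the following:

1. I'll align the contigs to each other, inspect the assembly graph and remap the reads. Two separate components with even coverage, separate capsid and portal genes, and no convincing bridging reads would settle it. Substantial shared sequence would call for long reads.
2. I'll search both against databases and the other samples on the run, in case one is a neighbour's phage.
3. I'll design a specific PCR for each and test the uninfected host, its supernatant, my earliest stock, the final lysate and the sequenced DNA. Positive host cells point to a prophage, so I'd need another propagation strain. A contig found only in later material shows where contamination entered, and one absent even from the DNA points to the library or run.
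4. If both are in the lysate, I'll filter it, plate to fewer than about 30 plaques, and test 10 to 20 by both PCRs, including any small or turbid ones. Single positives get two more rounds of purification, then both PCRs again on the final lysate. If one never appears alone, I'll try other hosts before considering dependence.
5. If I can get electron micrographs of the mixed stock, I'll look for two particle types. Tail length roughly scales with tape measure gene length, so if the tails clearly differ, comparing the two ratios can provisionally match each genome to its particle.

Once the first check passes, I can annotate them separately, after trimming the duplicated overlaps and checking termini with PhageTerm if the library was randomly sheared. Circular assembly doesn't mean the packaged DNA is circular. I'll keep the mixed stock, and repeat any phenotyping on the separated phages, especially host range, since a mixture can plaque on any strain that either member infects.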